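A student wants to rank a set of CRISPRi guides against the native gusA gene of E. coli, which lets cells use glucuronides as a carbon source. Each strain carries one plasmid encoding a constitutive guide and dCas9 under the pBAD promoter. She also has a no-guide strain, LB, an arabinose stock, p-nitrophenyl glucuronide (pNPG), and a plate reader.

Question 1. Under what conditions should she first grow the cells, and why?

Answer 1. She should leave the arabinose out. The customary 0.2% keeps GusA low by itself, probably through catabolite repression, so even poor guides look effective. A control given the same sugar reveals this but cannot recover the range needed for ranking. Meanwhile, uninduced pBAD can leak enough dCas9 for about 100-fold knockdown, even when the protein is barely visible on a blot.

Question 2. How should she run and quantify the pilot?

Answer 2. She picks a few guides targeting the non-template strand within about 500 bases of the start codon. Her controls are the no-guide strain with and without pNPG and, if available, a gusA deletion.

She dilutes overnight cultures 1:50 into selective LB with 1 mM pNPG and no added sugar, then grows them for three hours at 37°C. Using 2–5 mM pNPG would slow growth. She washes away the yellow product, records OD600, and permeabilizes with SDS and chloroform, since the guides also repress the downstream transporter.

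She combines 20 µL of cells with 80 µL of 1.25 mM pNPG in 20 mM HEPES and 150 mM NaCl, pH 7.5, and reads absorbance at 405–410 nm every minute at 37°C. Units equal 1000 × linear absorbance change per minute / (0.02 mL × OD600). Fold knockdown equals pNPG-induced control units divided by guide units.

Question 3. How does the pilot decide her next move?

Answer 3. If pNPG lifts the control roughly 100-fold and good guides return it toward baseline, she screens everything without arabinose. Only if all guides are weak does she titrate up from very low doses, accepting those that preserve control activity, since no harmless dose is established. She could also express dCas9 from the gusA promoter. A different construct, strain, or medium needs a fresh pilot, and timed knockdown needs a tighter promoter.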